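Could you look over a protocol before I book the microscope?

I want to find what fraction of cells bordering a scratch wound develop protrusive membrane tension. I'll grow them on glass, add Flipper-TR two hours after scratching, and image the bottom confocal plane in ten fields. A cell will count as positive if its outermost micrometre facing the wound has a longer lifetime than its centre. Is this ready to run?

Your positive call depends on a thin zone where one surface adjoins another. Wherever imaging fails to resolve such neighbours, both are entered under the same name. In epithelial delivery assays, for example, reporter-positive cells perched on the sheet are scored as belonging to it until someone examines a side view.

In your images, the perched material is probably free membrane sweeping upward at the wound margin. Cells that aren't pushing at all can pass your test, so the responding fraction will come out too high.

Change the criterion before booking. Membrane attached to glass has a lifetime about 0.25 ns shorter than unattached membrane, and a 1–2 µm rim appears independently of actin, including at stationary and retreating edges. Protrusion shows up farther in, as a roughly linear decline over about 10 µm.

Record a time series and bin lifetime by distance from the free edge. Treat matching wounds with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, checking that cell shapes remain comparable. Find where their profile flattens, and count a cell as positive only if its decline beyond that point exceeds the range in arrested cells.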